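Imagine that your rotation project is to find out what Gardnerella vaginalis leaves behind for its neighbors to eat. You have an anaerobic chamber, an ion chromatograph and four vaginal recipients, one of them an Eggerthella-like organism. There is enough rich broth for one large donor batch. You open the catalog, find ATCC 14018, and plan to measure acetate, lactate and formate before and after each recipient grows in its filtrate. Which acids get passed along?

An acid profile belongs to the strain that made it, including any functions that strain has lost. Your catalog choice is the type strain, yet it secretes no measurable formate. Its pyruvate formate-lyase gene contains a premature stop, the likely though unproven cause. Your Eggerthella-like recipient eats formate, so you would overlook a real exchange.

Start instead with UPII 315-A, which makes formate like other Gardnerella. List the enzymes behind each acid, including the activating enzyme for pyruvate formate-lyase. See what is typical across the species, then read your candidate's own genes for stops, frameshifts and truncations. Will a homology hit do? No, because broken genes still match. Will healthy growth do? No, because cells can grow well with this pathway largely shut down.

So, before committing your broth, grow three small anaerobic cultures for about 48 hours, measure the acids and subtract the medium blank. Scale up a confirmed producer, and compare each recipient with mock-inoculated filtrate, allowing slow growers about five days. Let type status settle only a tie.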